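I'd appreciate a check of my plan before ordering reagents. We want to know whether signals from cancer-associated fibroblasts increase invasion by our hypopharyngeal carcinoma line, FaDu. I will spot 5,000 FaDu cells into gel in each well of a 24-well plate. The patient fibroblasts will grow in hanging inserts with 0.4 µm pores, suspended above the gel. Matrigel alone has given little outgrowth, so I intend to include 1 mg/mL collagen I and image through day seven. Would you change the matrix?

I would keep it. The time to avoid collagen is when fibroblasts are packed into the spot with the tumour cells. There they grip the fibres, and their pulling can collapse the gel after five days or so, making the structures look smaller. Your fibroblasts sit behind a membrane that lets secreted factors through but holds the cells back. They never touch the gel and cannot pull on it, so the ordinary collagen blend is a sensible choice.

Neutralise the collagen on ice, combine it with cold Matrigel to reach your 1 mg/mL, place the spots, and let the gel set at 37°C. Add medium and hang the inserts, checking that they clear the gel surface. Give the control wells cell-free inserts with the same medium and gel batch.

Photograph each spot at the start and then daily, lifting the inserts out briefly if they obscure the view. Compare the increase in invaded area with and without fibroblasts, using replicate wells and repeating the experiment on separate days.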